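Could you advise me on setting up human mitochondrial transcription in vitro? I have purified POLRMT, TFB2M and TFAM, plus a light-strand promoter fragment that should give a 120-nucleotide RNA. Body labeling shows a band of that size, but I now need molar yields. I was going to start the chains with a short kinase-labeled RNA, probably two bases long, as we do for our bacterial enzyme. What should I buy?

Buy the RNA trinucleotide matching +1 to +3 and label its 5′ phosphate. Although its bases are identical, it gives efficient, specific extension. Your dinucleotide would slip on this repeat or capture the +4 nucleotide early and stall. Don't shift to +2 to +4 for a firmer anchor, because that trimer primes badly.

This ranking is only qualitative, so run three test lanes. The repeated nucleotide alone should leave no ladder, the +4 nucleotide alone should add one base efficiently, and all four NTPs should produce your 120-nucleotide RNA.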